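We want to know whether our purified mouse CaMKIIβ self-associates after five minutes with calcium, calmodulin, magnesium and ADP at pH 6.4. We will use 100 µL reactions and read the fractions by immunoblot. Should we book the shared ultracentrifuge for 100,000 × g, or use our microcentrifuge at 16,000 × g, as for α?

The convenient option owes its reputation to another target. When targets differ in how much input they need, the more demanding one can give nothing at all. A dose of guidance protein that repels some embryonic neurons leaves others apparently unaffected, although they respond to fivefold more. Your microcentrifuge is the low dose, and could persuade you that β cannot cluster.

Book the ultracentrifuge. Clusters of β largely escape the gentler spin, probably owing to smaller size or lower density. Give the stock 45 minutes at 100,000 × g beforehand, and the reactions 30 minutes at that force, always at 4 °C. Include a non-induced reaction at pH 7.4 with EGTA, which measures any free holoenzyme brought down, and report both pelleted fractions.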